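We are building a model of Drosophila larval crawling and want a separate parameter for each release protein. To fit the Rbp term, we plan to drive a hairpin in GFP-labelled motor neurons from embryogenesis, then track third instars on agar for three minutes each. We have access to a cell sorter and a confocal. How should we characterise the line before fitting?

Best answer: Your fit assumes that one intervention moves one variable. Where components rely on common machinery, several tend to move together, and the named one absorbs their effects. Mutants of ATG2A built to stop it moving lipids between membranes, for instance, may also hold those membranes together poorly, so their defects can't be assigned to lipid movement alone.

Your Rbp term would similarly absorb changes in other release proteins, making its direct effect on release look too large. In these neurons, chronic Rbp RNAi cuts unc-13 mRNA by about half and lowers cac and Rim, possibly by coordinated regulation. Verifying the target and predicted off-targets misses this.

Run qPCR for all four genes on sorted cells, against a matched non-targeting hairpin, normalising to αTub84B and EF1α. Because you study behaviour, add the excitability genes Shaker, Shab, Hk, qvr and SKIP, which can also drop, with para to reveal a general decline. Check Unc-13A by staining. If partners fall, fit one combined term until you can restore them or find a perturbation that spares them.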